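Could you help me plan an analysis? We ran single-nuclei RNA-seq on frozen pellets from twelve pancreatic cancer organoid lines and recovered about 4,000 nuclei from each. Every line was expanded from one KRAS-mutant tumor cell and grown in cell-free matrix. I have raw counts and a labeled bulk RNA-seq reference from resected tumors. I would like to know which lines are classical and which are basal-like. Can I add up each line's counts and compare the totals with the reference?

Summing every nucleus is the usual approach, and it can mislead when stromal or immune nuclei drag a tumor toward references rich in those cells. For tissue, you would therefore sum only neoplastic nuclei. Your lines, however, each descend from one tumor cell in cell-free matrix, so there are no normal cells to remove.

Go ahead and sum all nuclei passing quality control, normalize to the reference, correct platform offsets, and label each line from its bulk neighbors. Labs have had mixed results with such transfers, so check subtype markers and any matching bulk data.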